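Dear student,

A hasty reader credits every colony from irradiated soil to the strain that was added. But resistant residents can survive irradiation and multiply after rewetting, so some of that growth may have another source altogether.

Similarly, a response from an overexpressed "uncoupled" receptor might suggest that coupling is unnecessary. More probably, the cell is amplifying the function that remains. Both readings go wrong by treating a reduced activity as absent.

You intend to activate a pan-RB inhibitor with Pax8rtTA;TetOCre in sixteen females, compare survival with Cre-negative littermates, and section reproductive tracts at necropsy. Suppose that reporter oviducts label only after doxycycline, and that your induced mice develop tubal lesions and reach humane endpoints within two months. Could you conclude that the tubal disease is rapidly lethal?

You would be assigning a whole-animal outcome to one source because the others are presumed shut off. Yet a little escape, sufficiently amplified, can outweigh the intended effect. Your tubal cells are the added strain, and the overlooked residents are thymic epithelial cells, which in this line recombine without doxycycline. RB family inactivation multiplies them until the thymus obstructs breathing, so you would greatly overstate the tubal lesions' lethality.

Please examine organs where the mutation could kill, whatever the promoter predicts. Collect thymus from treated and never-treated reporters, about six each, and co-stain for keratin. Add an untreated group of the full genotype, monitor breathing, and compare thymus weight and histology with Cre-negative littermates before assigning any cause of death.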